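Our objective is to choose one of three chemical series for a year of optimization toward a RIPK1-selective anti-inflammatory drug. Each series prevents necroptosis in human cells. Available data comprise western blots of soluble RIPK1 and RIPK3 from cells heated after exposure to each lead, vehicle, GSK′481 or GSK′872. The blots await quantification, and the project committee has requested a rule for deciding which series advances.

Advancement will require new measurements on purified human RIPK3. We expect the GSK′872 blots to match vehicle, because this inhibitor binds without detectably stabilizing the endogenous kinase. Rewarding unchanged RIPK3 curves could therefore commit us to a dual inhibitor.

Each lead will be titrated threefold down from 30 µM against recombinant kinase domain in SYPRO Orange melts, alongside 30 µM GSK′872. We will truncate traces after the peak, fit Boltzmann midpoints and subtract vehicle. An ADP-detection assay will follow, using 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 marking full inhibition. Runs in which the reference fails will be repeated.

A series will qualify if its lead neither shifts nor inhibits purified RIPK3 and stabilizes cellular RIPK1 in blots where GSK′481 responds. Qualifying series will be ranked by cellular potency.

Because experience with GSK′872 covers few cell types, we will still quantify the RIPK3 blots. A reproducible shift will prompt follow-up, while an absent one will earn no credit for selectivity.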